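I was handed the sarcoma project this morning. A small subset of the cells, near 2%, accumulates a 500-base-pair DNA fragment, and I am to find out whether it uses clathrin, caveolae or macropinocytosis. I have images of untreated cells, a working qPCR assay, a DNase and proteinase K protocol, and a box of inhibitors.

Most people would run each drug at its customary dose and look for a drop. But what about my other 98%? If a drug makes just 2% of cells leaky, each holding a normal load, that replaces everything I could possibly inhibit. I can't count on the enzymes to remove it.

I therefore need a leakage budget. My ratio to vehicle will be about r + kd/f, with r the uptake left, f the competent share, d the newly permeable share and k the relative DNA per permeable cell. Holding the artifact below 0.1 means d under 0.2% if k is one.

I'll verify f confocally on protease-stripped cells, then titrate several drugs per route in this very line, because tolerance won't transfer. An impermeant dye during exposure gives me d, and probe intensity gives k. Doses that increase positive cells or cause glow in unrelated channels are out. Only then will I run qPCR, looking for reproducible decreases with independent drugs.

This budget is reasoning without validation, so I'll compare every ratio with cell counts.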